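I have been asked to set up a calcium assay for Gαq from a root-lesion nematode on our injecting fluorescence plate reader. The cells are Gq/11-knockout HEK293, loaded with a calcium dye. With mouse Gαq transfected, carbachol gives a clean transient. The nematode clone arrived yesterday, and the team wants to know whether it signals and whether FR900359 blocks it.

I must put RIC-8A and extra M3 receptor into the very first transfection, together. A nematode Gαq can be silent where the mouse protein responds, and stay silent with either addition alone. Poor folding and weak receptor coupling may each keep it below detection, though that explanation is unproven. Calcium release lies downstream of both, so changing the instrument bypasses neither. Trying the remedies in turn could make me throw away both.

1. I will give 2.8 million cells in a 10 cm dish 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector, using 24 µg polyethylenimine.
2. Beside that, I will run Gαq alone and with each single addition, filling out the DNA with vector. Every condition gets a partner lacking Gαq. Mouse Gαq will show that the dye and injector work, but cannot tell me whether the conditions suit my clone.
3. At 48 hours I will load the dye, record a baseline and inject carbachol at doses up to 100 µM.
4. I will subtract the buffer-injection response from each baseline-corrected peak. A condition passes only if it rises with dose and beats its partner in three independent transfections. If none passes, I will examine expression and localization before calling the protein inactive.
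5. I will titrate FR900359 at a carbachol dose chosen from my curve, since the highest may not be best.
6. I will cross-check by IP1, stimulating 50,000 cells per well in a 384-well plate for 40 minutes at 37 °C in LiCl buffer. Potencies can differ between readouts, so I will report each with its agonist dose.

The evidence for needing both comes from one protein and one receptor, and other labs' results are mixed. My pilot has to establish what this clone requires.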